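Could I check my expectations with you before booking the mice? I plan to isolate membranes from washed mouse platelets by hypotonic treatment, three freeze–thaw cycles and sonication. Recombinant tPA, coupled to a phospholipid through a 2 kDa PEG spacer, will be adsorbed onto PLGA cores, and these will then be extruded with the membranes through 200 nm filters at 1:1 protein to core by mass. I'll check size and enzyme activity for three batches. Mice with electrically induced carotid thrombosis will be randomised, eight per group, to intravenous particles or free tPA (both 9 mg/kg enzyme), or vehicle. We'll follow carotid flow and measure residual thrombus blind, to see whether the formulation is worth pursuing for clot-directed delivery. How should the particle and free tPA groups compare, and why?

I'd expect the particles to do better than free tPA, with greater or more sustained recovery of flow and less residual thrombus, and both should beat vehicle. I'm more confident of the direction than of the size of the gap.

Free tPA is cleared by the liver within minutes. Your 9 mg/kg is in the usual effective range for mice, so it should produce some lysis, but electrical injury makes a platelet-rich arterial thrombus that is fairly resistant and prone to reocclusion. That leaves room for improvement. Putting the enzyme on a membrane-coated particle should slow its clearance, and platelet membranes carry adhesion proteins such as GPIb and GPVI, which bind von Willebrand factor and exposed collagen. Freeze–thawing and sonication destroy the platelet's ability to activate, but much of that passive binding should survive. More enzyme should therefore stay at the injury for longer.

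The step I paused over is adding the membrane after the enzyme. Could that seal the tPA away from plasminogen? It would take a nearly complete, lasting barrier with almost all the enzyme trapped underneath. Extruded coatings are commonly patchy, and your conjugate is only adsorbed to the core, with a lipid tail that can enter the membrane as it rearranges and a flexible spacer that helps access. I'd expect a useful fraction to be exposed or released. Your planned activity check, run on intact particles, would also reveal a severe loss before any mouse is dosed.

If the three batches are consistent in size and activity, I'd book the mice. Eight per group gives reasonable power for a difference of roughly 1.5 standard deviations, which suits a screen for a substantial advantage. Better flow together with smaller residual thrombi at the same enzyme dose would be a good reason to pursue the formulation.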